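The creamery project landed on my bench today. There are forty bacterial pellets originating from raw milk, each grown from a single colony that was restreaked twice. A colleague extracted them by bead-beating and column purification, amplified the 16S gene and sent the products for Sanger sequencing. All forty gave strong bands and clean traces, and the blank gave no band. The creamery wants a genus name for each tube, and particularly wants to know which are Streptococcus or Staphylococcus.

A hasty verdict that these extractions need repeating would waste a week on sound data. I can see why someone might reach it. When DNA comes from a mixed milk community, beating alone can leave staphylococci and streptococci disproportionately unopened, reducing their shares and the Shannon diversity even though the bands look fine. That is when I would use lysozyme and mutanolysin, followed by proteinase K, ahead of the beads. Even there, experience differs among labs, and I would check by extracting the same milk both ways.

Each of my pellets, however, grew from one purified colony. Whether a tenth of its cells broke or nearly all of them, the released DNA belongs to the same organism. There are no proportions within a tube to distort, and the clean traces show that enough template came out.

I will go ahead with the existing reads, trim the poor ends and search a curated 16S database. Then I will report a genus for each isolate and flag any ambiguous matches.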